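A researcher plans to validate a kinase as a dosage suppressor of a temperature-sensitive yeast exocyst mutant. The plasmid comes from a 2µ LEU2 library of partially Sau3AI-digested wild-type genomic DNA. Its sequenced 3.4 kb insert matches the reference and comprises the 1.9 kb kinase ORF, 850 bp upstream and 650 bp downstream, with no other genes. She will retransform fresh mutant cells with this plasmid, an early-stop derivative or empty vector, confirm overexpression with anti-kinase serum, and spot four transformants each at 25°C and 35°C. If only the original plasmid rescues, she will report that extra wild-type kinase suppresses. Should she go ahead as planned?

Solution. The claim to be tested is that additional normal kinase lets the mutant grow at 35°C, so the task is to find anything else that could make the original plasmid alone rescue. The insert comes first. Partial Sau3AI digestion can yield truncated genes, and a kinase missing a regulatory domain might suppress through unregulated activity. Here, however, the whole ORF is present with generous flanks, the sequence matches the reference, and there is no neighbouring gene. The early-stop derivative retains essentially all that DNA, so its failure would also argue against titration of a transcription factor by the promoter.

Next consider what happens during several days on the plate. Temperature-sensitive strains throw off revertants and chromosomal suppressors, which restrictive growth then selects. Fresh transformation leaves behind any mutation from the original screen, and new ones would appear as scattered colonies regardless of plasmid. They would hardly produce even growth in four independent transformants of one construct while sparing all eight controls.

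Copy number will also shift, because 2µ plasmids vary between cells and 35°C will favour whichever dose grows best. The surviving cells may therefore contain more or less kinase than the culture sampled for the blot. That would matter if she wanted to state the fold increase needed for suppression. She only claims that extra kinase suppresses, and selection among copy numbers still acts on extra copies of the normal gene. The antiserum comparison with empty vector establishes elevated, untagged protein.

Finally, the controls could grow poorly for an unrelated reason, such as plasmid burden or a toxic fragment. All three constructs share the backbone and LEU2 marker, the empty vector makes no fragment, and the 25°C spots would reveal general sickness or unequal loading.

She should go ahead as planned. If only the original plasmid rescues and the blot shows overexpression, I am confident that dosage suppression by the wild-type kinase is the correct report.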